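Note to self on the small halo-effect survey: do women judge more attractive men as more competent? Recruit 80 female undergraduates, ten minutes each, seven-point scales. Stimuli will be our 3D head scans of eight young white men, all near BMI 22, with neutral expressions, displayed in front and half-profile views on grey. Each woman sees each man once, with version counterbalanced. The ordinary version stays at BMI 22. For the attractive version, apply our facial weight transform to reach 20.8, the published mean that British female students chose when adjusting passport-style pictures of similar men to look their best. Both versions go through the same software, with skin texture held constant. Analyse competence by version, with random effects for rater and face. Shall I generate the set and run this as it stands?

Both versions pass through the same software with texture fixed, so processing artefacts are an unlikely explanation for any difference. Each woman sees each man once, which hides the manipulation, and counterbalancing takes care of identity. Eight faces limit precision and generality, but I can accept that in a small survey with face treated as random.

What would I conclude if competence came out the same for both versions? I would want to say that attractiveness made little difference, yet nothing in the design measures attractiveness. I have only labelled one version attractive because of a published mean. The raters and men are similar to those behind that figure, so the population match is reasonable. The task and pictures match less well. Those women adjusted a flat image while watching it change, whereas mine get one version of a rendered head, including a half profile that reveals cheek and jaw depth. The preferred weight need not be the same in that format.

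That matters because I am moving only 1.2 BMI units. If the optimum for my scans were, say, 21.4, the versions would straddle it and could be equally attractive. If it were 22 or above, my labels could be backwards. Even if 20.8 transfers exactly, preference is usually fairly flat near its peak, so the difference might barely register on a seven-point scale. I don't know that any of this will happen, but a null would be uninterpretable, and a positive result could reflect leanness suggesting self-discipline without any gain in attractiveness.

Adding attractiveness ratings to the main survey would reveal a failure only after I had used all 80 participants. Rendering is cheap, and a separate group could tell me beforehand in a few minutes each.

I'm confident it shouldn't run as it stands. I'll generate the set and first have about 25 other women from the same pool rate attractiveness in the exact survey format, seeing both versions in separate, counterbalanced blocks. I'll recruit the 80 only once the versions show a clear attractiveness gap in the intended direction.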